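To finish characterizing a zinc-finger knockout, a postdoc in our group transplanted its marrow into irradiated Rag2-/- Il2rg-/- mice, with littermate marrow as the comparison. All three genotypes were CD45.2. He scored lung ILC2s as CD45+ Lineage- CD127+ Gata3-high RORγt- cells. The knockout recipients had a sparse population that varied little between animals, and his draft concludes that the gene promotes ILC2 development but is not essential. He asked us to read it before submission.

The words "not essential" depend on those sparse cells coming from the graft, which has not been shown. Although called ILC-deficient, these hosts can keep immature lung cells that pass every gate he used. Such cells hardly affect a well-reconstituted control, but they could make up the whole knockout population and conceal a complete block. Agreement between animals does not help, since background can be just as steady.

Labs differ on whether they find these cells, and the evidence is descriptive staining of unirradiated lungs. He should test his own colony without assuming that irradiation clears them. We recommend repeating the experiment as follows, with the second and third steps mattering most.

1. Use hosts that differ from every donor by a congenic allele or reporter, if available.

2. Run untransplanted hosts beside the wild-type and knockout recipients, conditioning and staining all groups together. He could give two 200 cGy doses four hours apart, inject two million marrow cells the next day, and harvest at six weeks.

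3. Extend the existing gate to require both ST2 and CD25, which the host cells lack. This final gate must be essentially empty without a transplant and clearly filled by wild-type marrow. Compare cells per lung as well as percentages.

4. Verify that each graft took by finding donor B or T cells.

5. Accept ST2+ CD25+ cells clearly above background as donor ILC2s. Gata3-high cells without those markers might be host cells, arrested donor cells, or donor cells with altered marker expression. Call that outcome inconclusive until a donor label or genotyping of sorted cells settles their origin.

6. If he adds CD45.1 competitor marrow, he must include a wild-type CD45.1 plus wild-type CD45.2 group with matching conditioning and timing, because engraftment can favor either side. In each mouse's mature gate, divide CD45.2 by CD45.1 counts and marker intensities, then compare ratios between groups. The competitor will not distinguish knockout cells from host cells.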